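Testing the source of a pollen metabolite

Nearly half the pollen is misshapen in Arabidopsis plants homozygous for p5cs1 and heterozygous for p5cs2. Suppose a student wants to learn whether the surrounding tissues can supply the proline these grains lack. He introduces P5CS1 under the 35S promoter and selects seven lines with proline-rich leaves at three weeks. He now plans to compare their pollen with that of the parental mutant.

Proline that is abundant in a young 35S:P5CS plant can drop to the mutant level at flowering, apparently because the transgene is silenced. Avoiding stress therefore favors a negative answer, and rejecting affected lines may leave none to examine. Mild salinity can replenish floral proline without evident extra harm to pollen.

Divide the wild type, parental mutant and transgenics into two sets. Keep one on plain water. Once flowering begins, give the other 100 mM NaCl (5.84 g per liter) twice each week for the rest of the experiment.

Determine free proline in three or more inflorescence samples per group, and ideally in stage 9–10 anthers and pollen separately. Failed rescue is meaningful only if salted transgenics lie well above salted mutants and close to unstressed wild type. Always verify this, as the evidence is narrow and the mechanism unknown.

Examine flowers formed during treatment, weakening the solution if wild-type pollen is damaged. Use a promoter-GUS reporter to confirm that salt has not relocated expression. Finally, cross onto wild-type pistils, where complete rescue gives 50% transmission of p5cs2.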